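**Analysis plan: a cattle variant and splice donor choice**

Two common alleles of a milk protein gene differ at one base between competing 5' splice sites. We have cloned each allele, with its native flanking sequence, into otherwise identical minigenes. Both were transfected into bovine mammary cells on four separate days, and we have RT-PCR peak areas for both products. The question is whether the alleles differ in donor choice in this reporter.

Each measurement arises from competition between the donors, influenced by whatever sequence lies between them. That causes trouble when a supposedly neutral insert stands for zero activity, because it may itself carry an intronic suppressor. Here, neither construct stands for zero. The difference between two natural alleles is exactly what we want, so a panel of neutral inserts is unnecessary.

We will calculate distal / (distal + proximal), compare alleles by a t test paired by day, and report the mean difference with its confidence interval. Conclusions will apply to this reporter.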